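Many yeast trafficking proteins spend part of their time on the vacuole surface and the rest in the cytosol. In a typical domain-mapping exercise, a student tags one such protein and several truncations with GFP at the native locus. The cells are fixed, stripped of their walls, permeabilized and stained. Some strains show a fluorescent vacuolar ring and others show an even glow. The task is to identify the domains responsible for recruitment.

Assign domains only after quantifying living cells. Loss of cytosol during preparation can leave a convincing ring despite mostly failed recruitment, even when neighboring strains appear diffuse. Conversely, preparation can remove an authentic ring.

Label vacuole membranes with FM4-64 and acquire unsaturated live images. Use the dye alone to define the membrane region. Subtract background, then express that region's summed GFP as a percentage of the cell's total. Compare 20–30 cells per strain, from independent cultures, with wild type.

How widely these errors occur is unsettled, so examine each strain both ways.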